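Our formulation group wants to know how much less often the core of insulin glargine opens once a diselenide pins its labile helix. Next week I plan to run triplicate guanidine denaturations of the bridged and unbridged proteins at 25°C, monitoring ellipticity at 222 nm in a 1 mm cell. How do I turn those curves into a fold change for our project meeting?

The natural first move is to fit two-state curves, take the free energy difference and quote exp(ΔΔG/RT). For your molecule, that greatly overstates the added core protection. Expect the calculation to promise about fivefold, while exchange at the best-shielded amide slows by less than a factor of 1.5.

Measure that protection directly. Dissolve each protein in deuterated buffer, collect successive TOCSY spectra, and fit exponential decays to the longest-lived amide peaks. The parent's rate divided by the variant's is your observed fold change. Using 10% deuterated acetic acid at pH 2.1 weakens dimers and sharpens the peaks, although it can hide local differences in protection. Weakening dimers does not remove the discrepancy.

Run the ellipticity titrations at the same pH and temperature and in matching buffer, so that differing conditions cannot account for a gap. Any gap that remains will not tell you which technique is responsible.

If observed and calculated ratios coincide within error, use the titration estimate. If the observed one is much lower, bring both to the meeting and present neither as the global gain.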